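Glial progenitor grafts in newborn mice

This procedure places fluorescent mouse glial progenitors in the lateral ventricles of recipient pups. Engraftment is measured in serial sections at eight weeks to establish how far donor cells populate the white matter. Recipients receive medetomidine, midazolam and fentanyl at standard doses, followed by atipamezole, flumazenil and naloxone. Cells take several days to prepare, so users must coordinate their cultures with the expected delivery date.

1. **Have cells ready for recipients aged 48-72 hours.** Do not graft sooner because a culture is ready. Under this anaesthetic, expect few or no survivors from either of the first two days of life.
2. **Time from the final pup's latest possible birth.** Aim for 54-60 hours, because the threshold is approximate and thinly documented.
3. **Use healthy litters and veterinarian-approved doses.** Existing losses may continue regardless of treatment, and reduced dosing is no proven substitute for waiting.
4. **Give the antagonists within 30 minutes of induction.** Supply other analgesia, since naloxone ends opioid pain relief.
5. **Record survival only after a full day.** Underage pups rouse normally but die 12-24 hours later. Provide warmth and inspect respiration, colour and milk spots repeatedly, overnight too, then daily.
6. **Graft a few recipients first.** Comparing them with untreated littermates for at least 24 hours reveals trouble before more litters are committed.
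7. **Assess engraftment separately by histology.** If younger hosts prove essential, have another anaesthetic approved first.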